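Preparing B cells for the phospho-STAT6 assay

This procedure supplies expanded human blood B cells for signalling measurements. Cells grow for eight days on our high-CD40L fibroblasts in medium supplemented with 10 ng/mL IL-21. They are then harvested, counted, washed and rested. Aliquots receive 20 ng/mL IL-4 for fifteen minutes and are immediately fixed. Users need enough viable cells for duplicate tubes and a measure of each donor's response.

A harvest count reflects only the conditions that the cells experienced before they were counted. When IL-4 accompanies IL-21 during days of growth on CD40L feeders, it can lower survival and yield, and high expressers make matters worse. Here, IL-4 first reaches the cells after counting, and fixation follows within minutes. It cannot affect the expansion, so use the standard feeders and the full stimulation dose.

1. Seed purified B cells on the high-CD40L line at the usual density, recording the live input. High expression is suitable for growth with IL-21 alone, and the input is needed to calculate expansion.
2. Replenish IL-21 at 10 ng/mL with each medium change. Larger amounts generally offer little over this period.
3. Collect the cells gently on day 8 and determine viability and the absolute live B-cell count, excluding fibroblasts. Divide by the input to track growth between batches.
4. Wash the cells and rest them away from feeders in cytokine-free medium, using the same interval for every donor. This allows signalling from the culture to subside.
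5. Apply a fixable viability dye, wash, and divide equal numbers into duplicate stimulated and unstimulated tubes. The unstimulated pair provides each donor's baseline.
6. Add 20 ng/mL IL-4 to the stimulated tubes and hold all tubes at 37 °C for fifteen minutes. Stagger the additions if necessary, because phosphorylation depends on timing.
7. Fix immediately, permeabilise as the antibody supplier directs, and stain for phospho-STAT6 and a compatible B-cell marker. Prompt fixation preserves the signal.
8. Gate on single B cells that exclude the viability dye, and subtract the unstimulated median fluorescence from the stimulated median. Report this difference together with harvest viability, so that readers can judge sample quality.

Donors vary in growth, so seed a few spare wells when working with someone's cells for the first time.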